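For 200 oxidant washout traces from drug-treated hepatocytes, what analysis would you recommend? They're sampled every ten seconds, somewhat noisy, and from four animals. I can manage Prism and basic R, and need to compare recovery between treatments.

I'd reduce each trace to one main recovery measure, then compare treatments with the animal as the replicate, so n is four.

1. In R, subtract background, calculate ratios if applicable, and align traces at washout. Scale each so that its pre-oxidant baseline is 0 and its end-of-pulse level is 1, averaging three to five points for the latter.

2. Use the area under the curve over a fixed window, perhaps three control half-times, as your main measure. It tolerates noise without smoothing and includes cells that never recover. Smaller means better recovery. Area mixes slow recovery with incomplete recovery, so also report the mean of the final minute of washout, checking that traces have levelled off.

3. Check unscaled baselines and peaks too, since scaling can hide drug effects. Exclude only technical failures, blind to treatment.

4. Average traces within each dish, then within each animal and treatment.

5. In Prism, use a paired t test for two treatments, or repeated-measures ANOVA with Dunnett's comparisons against vehicle, assuming each animal supplied every treatment. Use the mixed-effects option if some are missing.

6. Plot the four animals as connected points, and report differences with 95% confidence intervals.

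If you need rates and the curves look exponential, fit a one-phase decay with a free plateau and compare log half-times and plateaus separately, since a drug can change either alone. Avoid the Wilcoxon test, because with four pairs it cannot reach a two-sided p below 0.125.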